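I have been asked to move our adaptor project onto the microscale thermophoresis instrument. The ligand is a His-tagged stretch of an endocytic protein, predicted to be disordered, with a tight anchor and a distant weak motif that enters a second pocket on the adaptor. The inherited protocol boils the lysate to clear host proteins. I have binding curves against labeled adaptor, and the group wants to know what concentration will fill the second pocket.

The boiling step needs attention before the instrument does. Staying soluble does not prove that a fragment has kept its conformation. Local structure may line up the two motifs, and cooling may not bring it back. The anchor would still bind, so my curves could look respectable with the second pocket largely empty.

I will therefore lyse cold with lysozyme and keep heat, urea and guanidine out of everything, including storage. My nickel buffers will contain 50 mM phosphate at pH 8 and 300 mM NaCl, with imidazole at 10 mM for lysis, 20 mM for washing and 250 mM for elution. A weak-motif deletion and an inactivated-anchor mutant get identical handling.

Thermophoresis suits the overall affinity measurement because it has no washes to exaggerate differences in dissociation rate. Occupancy needs its own experiment, with the label on a probe that binds only the second pocket. I will determine that probe's Kd for every adaptor batch, then titrate in unlabeled fragment. The signals of free and saturated probe let me convert each reading to bound probe, B. If those signals are poorly separated, I will use fluorescence polarization.

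With total adaptor P, probe L and fragment C, free adaptor is R = Kd × B/(L − B). Bound fragment is X = P − B − R, and the competition constant is Kc = R × (C − X)/X, which I will fit across the titration.

If the motifs cooperate, Kc should lie near the overall dissociation constant, and the deletion should bind more weakly. A much higher Kc, with little advantage over the deletion, suggests lost cooperation. Similar weakening of every measurement instead suggests less active protein.

This concern rests on narrow evidence, and my fragment may tolerate boiling. I will keep the old stock only if it competes like native material, checking intact mass because a clipped terminal motif could mimic the defect.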